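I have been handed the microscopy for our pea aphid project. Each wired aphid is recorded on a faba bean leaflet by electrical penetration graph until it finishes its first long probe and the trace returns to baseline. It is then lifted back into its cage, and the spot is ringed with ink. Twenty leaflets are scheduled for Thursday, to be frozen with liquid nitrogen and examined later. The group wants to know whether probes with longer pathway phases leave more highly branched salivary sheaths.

These tracks arise because an aphid secretes gelling saliva as its stylets advance. The saliva sets into a sheath, and branches form when the insect pulls back and tries another direction. The sheath stays in the tissue after the probe ends.

Does it matter how I apply the nitrogen? It would if I needed to catch a feeding aphid with its stylet tips in a particular cell. A direct stream tends to knock the insect away and take the stylets with it. In that work I would hang the aphid beneath the leaf, pour on the other face, and still expect to keep stylets in only a third to a half of attempts.

Here, though, the probe is over and the aphid is back in its cage before anything is frozen. There is no insect for the stream to hit, and my marker lies within the leaflet. Ordinary direct freezing is right, so this is my plan.

1. I will match each leaflet to its recording and photograph the ring, since ethanol may remove the ink.
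2. I will cut out the marked area with a generous margin and notch one corner for orientation.
3. I will freeze the piece directly in liquid nitrogen and keep it frozen in a labelled tube until processing.
4. I will fix, clear and stain it by our usual sheath protocol, trying a spare piece first to check that the tracks are legible.
5. I will image through the full depth of each track and count branches without looking at the trace. If I cannot follow a sheath, or distinguish it from earlier short probes, I will record it as uncertain.
6. I will plot branch count against pathway duration, with one point per aphid, and report how many tracks were unreadable.

I have no reason to build a rotating holder or to triple the recordings against stylet loss. Thursday can go ahead as booked.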